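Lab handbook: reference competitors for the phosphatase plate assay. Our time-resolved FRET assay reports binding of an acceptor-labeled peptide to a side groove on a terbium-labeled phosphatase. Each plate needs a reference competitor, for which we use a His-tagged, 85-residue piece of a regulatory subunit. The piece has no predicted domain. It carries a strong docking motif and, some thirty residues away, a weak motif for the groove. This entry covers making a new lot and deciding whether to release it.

1. **Keep the lot native from lysis to storage.** Lyse cold with lysozyme, and use no urea, guanidine or heat. Run the nickel column in 50 mM phosphate, pH 8, and 300 mM NaCl, with 10 mM imidazole for lysis, 20 mM for washing and 250 mM for elution. This step matters most because unpredicted local structure may align the motifs, and dialysis may not bring it back.

2. **Make two controls alongside it.** Delete the weak motif in one and inactivate the docking motif in the other. Handle them identically, since denaturation can also change the background binding of mutants.

3. **Measure overall affinity at equilibrium without washes.** Washing exaggerates differences in dissociation rate. Never release a lot on this number alone, because the docking motif can hold on while the groove stays mostly empty.

4. **Titrate the lot against the groove probe.** This tests the contact our plates depend on. First determine the probe's Kd with the current phosphatase batch, and use that background-corrected saturation curve to convert FRET signal to bound probe, B.

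5. **Fit the competition constant.** For total phosphatase P, probe L and fragment C, free phosphatase is R = Kd × B/(L − B), bound fragment is X = P − B − R, and Kc = R × (C − X)/X. Unlike a curve midpoint, Kc can be compared with the overall dissociation constant.

6. **Release the lot if those constants are close and it clearly outbinds the deletion control.** A much larger Kc suggests that the motifs no longer cooperate. If all measurements weaken similarly, suspect a low concentration of active protein.

7. **Check any unavoidably denatured lot against a small native one.** Use the groove assay, and confirm intact mass because a clipped terminal motif could look the same. The evidence for this precaution is narrow and the structure is inferred, so this comparison is how we learn whether our fragment is affected.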